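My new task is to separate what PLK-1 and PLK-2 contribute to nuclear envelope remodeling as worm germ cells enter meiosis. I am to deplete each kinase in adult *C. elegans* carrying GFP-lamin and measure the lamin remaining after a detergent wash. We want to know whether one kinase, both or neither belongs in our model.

Normal washout can't exclude either kinase. In one *plk-2* mutant, at any rate, most lamin extracts although the rim-to-interior ratio falls far less than usual. PLK-1 needs checking for the same pattern.

I'll take single confocal planes of unextracted gonads, subtract background and measure rim over interior, blind to treatment. For each gonad I'll divide the transition-zone mean by the mitotic mean, confirm that undepleted controls fall, and compare each depletion against them. Extraction will help grade severity. A kinase whose depletion shrinks the fall stays in the model.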